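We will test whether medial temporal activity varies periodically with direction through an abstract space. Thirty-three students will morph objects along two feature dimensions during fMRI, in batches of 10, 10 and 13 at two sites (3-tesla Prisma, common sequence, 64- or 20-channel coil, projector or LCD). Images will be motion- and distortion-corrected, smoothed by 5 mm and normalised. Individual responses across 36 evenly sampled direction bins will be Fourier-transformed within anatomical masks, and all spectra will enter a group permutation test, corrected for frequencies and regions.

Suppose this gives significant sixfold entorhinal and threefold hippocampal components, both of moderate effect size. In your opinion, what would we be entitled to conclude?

Let's imagine that the conclusion proved wrong despite clean checks, and trace how that could happen. One route is that a single batch or site supplied the effect, which a pooled test would not reveal. The coils differ in sensitivity and the displays in appearance, but these are fixed for each participant, whereas each spectrum describes variation across directions within that participant. Hardware can change the noise and the apparent effect size. To invent this result, it would have to favour six cycles in one region and three in its neighbour, and a coil or screen has no evident way to do that. Plotting the sites separately would describe consistency, although we shouldn't expect significance in every batch of ten.

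Could the sampling or processing have made the peaks? With 36 evenly sampled bins, we can resolve frequencies below 18 cycles, so three and six are well within range and well separated. Aliasing would require implausibly strong structure at 30 or 33 cycles. Smoothing by 5 mm can mix neighbouring entorhinal and hippocampal signals, which limits anatomical precision, but it does not turn one directional frequency into another. The search over frequencies and regions is already covered by the correction. Neither route looks likely to explain the result.

We would be entitled to conclude that, in this group and task, medial temporal BOLD activity varies periodically with direction through the feature space, with a sixfold component in entorhinal cortex and a threefold component in hippocampus. The sixfold result is consistent with a grid-like code for abstract space. It would take further evidence to show that grid cells generate it, that one region drives the other, or that each frequency is exclusive to its region, but the group finding stands as tested.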